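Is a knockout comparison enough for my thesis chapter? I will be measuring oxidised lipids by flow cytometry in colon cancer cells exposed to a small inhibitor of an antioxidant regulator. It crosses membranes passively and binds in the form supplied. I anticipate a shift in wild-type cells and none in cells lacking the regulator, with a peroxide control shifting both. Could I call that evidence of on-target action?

Yes. This reasoning gets into trouble when the deletion can also cut the supply of active drug. A Pt(IV) nanoparticle, for example, can stop working in such knockouts, likely because it is reduced more slowly. Findings on that are mixed across labs, so anyone using one should check cisplatin, uptake and release in their own cells. Your molecule needs neither endocytosis nor conversion, and peroxide would show that the signal can still climb. Present treated and untreated values for each genotype, and interpret the missing shift as evidence of on-target action.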